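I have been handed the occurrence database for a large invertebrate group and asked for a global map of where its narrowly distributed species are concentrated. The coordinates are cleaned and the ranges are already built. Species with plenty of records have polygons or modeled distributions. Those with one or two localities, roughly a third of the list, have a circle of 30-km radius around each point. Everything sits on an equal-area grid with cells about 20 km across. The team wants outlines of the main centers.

My first instinct is to sum 1/A, with A the range area. But a third of my areas reflect a drawing convention. One circle covers 2,827 km², so its species would count 35 times as much as one occupying 100,000 km², although it could easily be that widespread itself. I would be mapping where people collected.

Could I set a minimum area? A floor of two circles still leaves a ratio of 18. The correction has to reach the range sizes these animals might really have, and that scale is my most important decision.

I will keep all species and start with w = 1/(A + c), where c = 60,000 km², about twenty circles. The ratio becomes 2.5, while a single-site species still counts 17 times as much as one covering a million km². I will add the weights per cell and outline the top 10% of land.

Next I need maps at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Halving and doubling a small constant would tell me little, since every version could contain the same artifacts. I want the lowest value at which circle-sized spots around collecting sites mostly disappear and small, well-documented centers survive. Going higher pushes me toward a simple species count. I will note which centers come and go.

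The starting value was picked by eye and has not been validated against true ranges, so this comparison matters. If these animals disperse poorly, I may need less.

Some bias will remain, so I will compare the result with smoothed record density. To gauge its effect, I will fit a random forest for log rarity using density, climate, elevation, realm and the rarity of better-known groups, tuned by spatial cross-validation. Then I will predict with density at its maximum everywhere. Centers that drop out get a caution, and new ones go on the survey list.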